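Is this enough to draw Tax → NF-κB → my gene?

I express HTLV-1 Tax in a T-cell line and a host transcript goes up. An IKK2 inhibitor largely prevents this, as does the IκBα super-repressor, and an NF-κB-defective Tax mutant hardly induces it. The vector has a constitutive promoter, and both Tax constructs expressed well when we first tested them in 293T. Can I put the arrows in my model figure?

Not yet. First find out how much Tax protein was in those T cells. NF-κB helps keep Tax from being degraded there, so your drug, repressor and mutant may all have delivered a smaller dose of Tax. A gene induced by an entirely different route would then give your pattern. Constitutive transcription won't protect the protein, and 293T cells tend to hide the mutant's instability.

Experience varies from lab to lab, so test it with an unsaturated western on the same harvests as your RNA. If Tax is even across conditions, your reading stands.

Otherwise, dilute the wild-type plasmid with empty vector, keeping total DNA fixed, and graph induction against Tax protein without any inhibitor. For each perturbation, divide its fold change minus one by the curve's fold change minus one at that Tax level. A ratio much smaller than one supports your arrows, whereas about one means Tax loss could suffice. The ratio says nothing where the curve approaches baseline. Meanwhile, give both explanations in your text.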